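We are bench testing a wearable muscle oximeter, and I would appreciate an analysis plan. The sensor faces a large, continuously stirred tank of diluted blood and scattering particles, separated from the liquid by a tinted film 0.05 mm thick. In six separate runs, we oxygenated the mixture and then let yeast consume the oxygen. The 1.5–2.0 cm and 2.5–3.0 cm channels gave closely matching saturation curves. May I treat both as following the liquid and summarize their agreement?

A thin absorbing layer removes about the same fraction of light at every source-detector distance. It therefore moves the intercept of log amplitude against distance while barely changing the slope from which saturation is calculated.

A scattering layer several millimeters thick behaves differently. On a thigh, fat occupies part of the volume sampled by both channels and changes less than the muscle does, so two matching curves can both understate the fall. Your only covering is a 0.05 mm film, and stirring keeps everything behind it uniform. There is no second compartment to dilute the change, so you can treat both channels as following the liquid and compare them in the usual way.

1. Confirm that the intensities stayed within the detector's working range, and discard periods when bubbles collected on the film.
2. In each channel, sum oxygenated and deoxygenated hemoglobin as HbT = HbO + HbR, and calculate saturation as 100 × HbO/HbT.
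3. Choose a window on the oxygenated plateau and another at the end of the run. Use identical times for both channels, and subtract the final mean from the initial mean to obtain each fall.
4. Plot the difference between channels against their average throughout each run. This shows whether the agreement holds over the whole saturation range.
5. Report the mean difference between the channels' falls with its confidence interval. Count the six runs as your replicates, since successive time points are not independent.

If the differences are within your design tolerance, state that the two separations track deoxygenation consistently in a uniform liquid. No analysis of layer thickness is needed for that conclusion.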